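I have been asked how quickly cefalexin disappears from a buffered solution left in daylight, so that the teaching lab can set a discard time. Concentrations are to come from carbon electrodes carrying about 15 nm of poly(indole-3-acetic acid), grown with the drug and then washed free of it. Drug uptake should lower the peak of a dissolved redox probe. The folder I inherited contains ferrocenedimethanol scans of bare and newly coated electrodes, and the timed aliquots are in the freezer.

Any discard time depends on the probe noticing rebinding. Newly grown films can block every probe, but extraction leaves them thinner and more porous. Ferrocenedimethanol or hexaammineruthenium may then react almost freely, making remaining drug look absent. I'll start with ferricyanide, because I need something this anionic film still hinders. Before thawing anything, I'll check that its extracted-film peak, I₀, recovers substantially while staying clearly below bare. Then I'll measure I after rebinding a standard and confirm that (I₀ − I)/I₀ clearly exceeds the value for a film grown without drug.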